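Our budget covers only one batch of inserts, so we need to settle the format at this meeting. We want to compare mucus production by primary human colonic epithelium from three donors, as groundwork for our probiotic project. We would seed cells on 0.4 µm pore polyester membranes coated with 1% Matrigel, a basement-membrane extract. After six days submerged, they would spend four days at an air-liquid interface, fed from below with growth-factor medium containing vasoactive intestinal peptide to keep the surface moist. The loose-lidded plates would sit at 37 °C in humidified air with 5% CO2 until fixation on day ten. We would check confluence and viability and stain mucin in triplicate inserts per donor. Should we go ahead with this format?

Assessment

The exposed surface is the first thing to consider, since four days without overlying medium could dry the mucus into a film. Evaporation depends on the humidity just above the cells, though, and a lidded plate in a humidified incubator holds nearly saturated air. Water can also be replaced from below. Vasoactive intestinal peptide raises cyclic AMP and drives chloride and bicarbonate secretion, which draws water onto the surface and helps released mucin expand. Drying is therefore unlikely to spoil the comparison.

Feeding from one side should also be adequate. Pores of 0.4 µm retain cells but are tens of times wider than growth-factor proteins, and 1% Matrigel leaves a thin adhesive coat that offers little resistance to diffusion. Six submerged days give the cells reasonable time to close the sheet. A slow-growing donor could leave gaps and appear to make less mucus, but our confluence and viability checks would let us recognise that.

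Continued growth factors might hold some cells in a proliferative state and limit goblet cell numbers. Against that, confluence and air exposure favour maturation, and colonic cells normally differentiate within a few days, so four days should give us stainable mucin. We do not need the full thickness of native mucus to compare donors under identical conditions. Triplicate inserts will show how much variation comes from the culture itself, which is enough for a descriptive comparison of three people.

The later probiotic work makes us think about oxygen, because cells at an air interface are far better oxygenated than the colonic surface. That would matter if we were adding strict anaerobes. This batch contains no bacteria and ends at fixation on day ten, however, and the epithelium grows well in ordinary incubator air, so oxygen has no bearing on this purchase.

We can be fairly confident that this format will give viable, mucus-producing monolayers suitable for comparing the three donors. Let us order the inserts and go ahead as planned.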